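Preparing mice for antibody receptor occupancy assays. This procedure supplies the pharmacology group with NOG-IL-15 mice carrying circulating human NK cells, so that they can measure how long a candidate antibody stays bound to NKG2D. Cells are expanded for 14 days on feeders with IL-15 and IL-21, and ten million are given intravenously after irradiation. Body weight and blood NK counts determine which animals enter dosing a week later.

1. Give 0.9 Gy on culture day 10, because heavier irradiation is poorly tolerated by this strain.
2. On day 12, wash the cells and reseed without any cytokines, including IL-15. Cells stimulated until harvest can cause sharp, donor-dependent weight loss within two days, and resting can prevent this while preserving engraftment.
3. Recount viable cells and inject on day 14, since numbers may fall.
4. Verify each new donor against irradiation-only controls with daily weights, because the practice has limited support and mixed results elsewhere.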